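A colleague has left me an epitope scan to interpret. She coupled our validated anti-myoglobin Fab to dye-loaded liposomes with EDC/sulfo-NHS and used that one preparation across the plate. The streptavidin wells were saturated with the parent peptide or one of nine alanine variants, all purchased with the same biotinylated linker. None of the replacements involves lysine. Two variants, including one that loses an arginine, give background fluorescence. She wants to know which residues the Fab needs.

Could the coupling explain those dark wells? It could if each variant had gone through its own EDC reaction. In that case, a few substitutions can wipe out the signal despite unchanged lysines, probably through loading or orientation, and I'd want a shared attachment site before believing the result.

Here, though, only the Fab went through that reaction. The same conjugate went into every well, and it binds the parent peptide. The molecules that vary are all held by an identical linker. Unequal amine coupling therefore can't account for the pattern, and I can do the ordinary analysis.

I'll average the replicates, subtract the reading from wells without peptide and divide each result by the corrected parent signal. Then I'll plot those fractions by position, showing the replicate spread, and check that the parent reading lies within the detector's range.

I'll tell her that the two positions are important for recognition of this peptide. Because multivalent liposomes can mask modest losses, I won't convert the fractions into affinities. She doesn't need a new conjugate.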